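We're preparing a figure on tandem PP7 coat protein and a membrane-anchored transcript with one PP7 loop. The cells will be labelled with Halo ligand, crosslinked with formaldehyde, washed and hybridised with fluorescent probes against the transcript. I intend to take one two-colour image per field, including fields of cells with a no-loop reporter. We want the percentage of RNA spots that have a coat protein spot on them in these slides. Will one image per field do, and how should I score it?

A hasty tally would count every overlap as binding, including chance ones, but your no-loop slides take care of that. One image per field is enough.

Timing matters in live imaging. In U-2 OS cells, this protein leaves a single anchored loop after about 3.6 s on average, so widely spaced frames miss most visits. Your samples will be crosslinked. Nothing exchanges while you image, and a fast movie would only show the same molecules as they bleach.

Register the two channels, detect RNA and protein spots independently, and apply one colocalisation distance to every sample. For each cell, divide the number of RNA spots with a protein partner by the total number of RNA spots. Process the no-loop slides identically, check that they score near zero, and show their value beside the reporter's.

Describe the result as the percentage colocalised with labelled protein after fixation. It does not give residence time or the share of RNAs that would ever recruit protein during a live movie. For your figure, go ahead with single snapshots.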